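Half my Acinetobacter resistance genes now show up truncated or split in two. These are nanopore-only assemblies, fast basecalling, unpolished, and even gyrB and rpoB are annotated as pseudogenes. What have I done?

You've almost certainly got indel errors from fast basecalling, which shift reading frames and break gene calls. Both gyrB and rpoB are essential, so they can't really be pseudogenes, and you can probably fix this without resequencing.

Find the POD5 or FAST5 files and basecall again on a GPU with Dorado's sup model for your chemistry (R9.4.1 needs an older release). Drop reads below about Q10 and 1 kb, reassemble with Flye using --nano-hq at roughly 50 to 100 times coverage, and run one round of Medaka with the matching model.

Try one isolate first and reannotate it. You should see full-length gyrB and rpoB, and a pseudogene count near that of a good reference. If not, check depth, since accuracy suffers below about 30 times. R10.4.1 data usually come out well, whereas R9.4.1 often retains homopolymer errors and needs Illumina polishing with Polypolish and Pypolca.

If the raw signal is gone, short reads are your best rescue, as Medaka on fast calls will only partly help. Meanwhile, a nucleotide search with ABRicate gives a provisional gene list, though don't trust exact alleles or point mutations.

Inspect any resistance gene that stays broken once the housekeeping genes recover, because insertion sequences do cause real disruptions in Acinetobacter.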